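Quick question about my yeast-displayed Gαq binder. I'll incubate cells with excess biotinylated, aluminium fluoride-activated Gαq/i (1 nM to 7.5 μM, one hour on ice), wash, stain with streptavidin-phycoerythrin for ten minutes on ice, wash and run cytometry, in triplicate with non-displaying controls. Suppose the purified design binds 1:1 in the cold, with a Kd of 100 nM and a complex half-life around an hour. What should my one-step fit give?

My first thought is whether washing loses enough complex to distort the curve. With a one-hour half-life, 15 to 20 minutes of staining and washing costs roughly 15 to 20 percent. That fraction is about the same at every concentration, so it lowers the plateau without moving the midpoint. Tethering should matter little too, since soluble Gαq/i is in excess and binds 1:1, and streptavidin arrives only after free ligand is gone.

That slow dissociation also sets the approach to equilibrium, though. At 100 nM, the observed rate is twice the off-rate, so an hour gets you to 75 percent of equilibrium binding, or about 38 percent occupancy. At 150 nM you reach about half occupancy, and the micromolar points saturate fully. That is a modest shift, which several hours of incubation would remove if you needed the precision.

After subtracting the non-displaying controls, expect a clean saturating curve with an apparent Kd of roughly 150 nM, within twofold of the solution value.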